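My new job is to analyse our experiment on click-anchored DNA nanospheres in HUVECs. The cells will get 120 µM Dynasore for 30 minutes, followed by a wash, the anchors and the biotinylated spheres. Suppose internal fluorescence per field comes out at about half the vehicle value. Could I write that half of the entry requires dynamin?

I should get surface measurements and cell counts before writing that. Dynasore pretreatment can lower the surface signal of these spheres on HUVECs, and click anchors don't rule it out. Whether that reflects less binding or fewer or smaller cells is unresolved. Any of those could make me overstate the block.

I'll ask for streptavidin-AF488 staining after fixation, then permeabilisation and streptavidin-AF647 for the internal spheres, plus a nuclear stain. Each channel needs expressing per cell and per cell area against its own vehicle control. Dividing one dye's intensity by the other's wouldn't give me a fraction internalised.

A sparse or shrunken monolayer would send me back to a lower dose or softer washing. A healthy one with steady or increased surface signal would let me interpret the reduction as it stands.

If healthy cells have dimmer surfaces, my first attempt will be to give vehicle cells fewer spheres until the surfaces agree. I'll report only the uptake gap left over as impaired entry. If no gap survives, I'll make no claim about dynamin.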